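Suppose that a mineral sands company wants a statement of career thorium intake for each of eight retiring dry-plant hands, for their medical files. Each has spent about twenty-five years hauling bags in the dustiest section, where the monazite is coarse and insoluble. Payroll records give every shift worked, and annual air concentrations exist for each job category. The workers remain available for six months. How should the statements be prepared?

Gaps in work history are the usual fear in a reconstruction, but the payroll accounts for every shift.

The weaker link is the passage from what surrounded a group to what one member absorbed. An estimate of this kind is a product of several assumed factors, so modest errors in the same direction multiply, and nothing within the calculation exposes them.

For example, a sampler that catches half the dust, combined with breathing at 1.7 m³/h when 1.2 is assumed, understates intake nearly threefold, before any difference between workmates. Errors like these probably explain some of the tendency for bioassay in mineral sands workers to give three to four times the air-based figure. The ratio is not established widely enough to serve as a correction, but it warns that these statements could leave much of the intake unrecorded.

Air estimates for such highly exposed people must be checked against urine or lung measurements before they leave. Begin by verifying sampler efficiency, variation within the job category and workload. Next, predict the signals: several years at 1 Bq/day give about 0.2 mBq/day in urine and 20 Bq in the lungs. If these workers should be measurable, collect repeated 24-hour urines and arrange lung counts, with unexposed controls for background. Divide each net value by the ICRP Type S prediction for 1 Bq/day over that career. Report the result beside the air estimate, and reassess the intake where disagreement persists.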